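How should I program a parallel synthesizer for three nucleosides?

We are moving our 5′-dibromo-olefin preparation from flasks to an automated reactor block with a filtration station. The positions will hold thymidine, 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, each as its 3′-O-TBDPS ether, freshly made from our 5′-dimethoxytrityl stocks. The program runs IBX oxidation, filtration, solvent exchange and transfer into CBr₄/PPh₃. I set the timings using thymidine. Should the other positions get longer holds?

Best answer: Change what you load into the two uridine positions. With their bases unprotected, these substrates can mostly turn into a very polar substance that longer or hotter holds will not convert. Automation leaves that chemistry unchanged, and thymidine cannot warn you because it tolerates a free imide. Reaction of uracil with the new aldehyde is the suspected cause, although the byproduct remains unidentified.

Take each uridine stock while it is still tritylated and install an N3 benzoyl. This needs 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine, at ambient temperature for 3–4 hours. Following workup, expose it for an hour to 3% trichloroacetic acid in dichloromethane with 3 equivalents of triethylsilane, then wash with bicarbonate and purify. Load only samples that lack the NH resonance and show a benzoyl carbonyl around 168–170 ppm.

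Program two hours for the shielded oxidation at 85 °C and two for olefination at room temperature. Flask yields are about half across the pair, so test one small vial to see whether your hardware matches that. Thymidine can go in unchanged.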